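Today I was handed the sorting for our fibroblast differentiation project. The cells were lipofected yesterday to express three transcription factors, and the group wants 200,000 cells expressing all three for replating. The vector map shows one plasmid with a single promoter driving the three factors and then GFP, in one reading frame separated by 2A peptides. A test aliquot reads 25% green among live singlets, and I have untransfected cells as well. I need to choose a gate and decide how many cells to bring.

Three factors and one color makes me stop and think. When genes arrive on separate plasmids, many cells express only some of them, however well the DNA was premixed. In that case I would want a reporter on each plasmid and a gate requiring every color.

Here, though, the map shows one plasmid and one reading frame. GFP comes last, so it is translated from the same message as all three factors. There is no second or third plasmid that could stay silent in a green cell. The proteins may not accumulate in equal amounts, but that is a property of the construct and gives me no reason to discount the count.

I will use the ordinary gate: cells by scatter, singlets, live cells, and then GFP above the untransfected background. At 25% positive, 800,000 live singlets contain the 200,000 I need. I will bring about twice that to cover handling and sorting losses, and rerun a little of the collected sample to check purity.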